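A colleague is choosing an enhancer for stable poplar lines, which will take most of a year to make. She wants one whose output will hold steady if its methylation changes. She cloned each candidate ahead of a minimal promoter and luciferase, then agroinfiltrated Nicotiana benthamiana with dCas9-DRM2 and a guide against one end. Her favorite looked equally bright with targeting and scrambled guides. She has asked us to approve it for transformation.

Approval should wait for a demethylation test. The leaf may methylate incoming T-DNA itself, leaving DRM2 little to do. Her favorite could even be bright because it requires methylation and has already received it, which would make it just the kind of enhancer she wants to avoid. I recommend these steps.

1. Keep the reporters and add dCas9 fused to the human TET1 catalytic domain. This is the most important change.

2. Make a central guide and guides for both ends, and deliver each separately. Editing seems to be local, so her single guide may have missed the relevant cytosines.

3. Run every guide, including the scrambled one, with active TET1, dead TET1 and unfused dCas9. Retain DRM2 and add its dead version, because some candidates may escape host methylation.

4. Add a minimal-promoter-only reporter and a known methylation-independent element. Both should stay steady.

5. Make comparisons within leaves and compute R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Test log R against zero across plants. A value below one means the enhancer benefits from methylation, and a value above one means methylation restrains it. The directions reverse for DRM2. A matching shift with dead enzyme or unfused dCas9 points to binding.

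6. Bisulfite sequence the reporter from scrambled and targeted patches. Advance a candidate only if its methylation changed while its output held.

7. If the leaf seems saturated, examine added methylation in Saccharomyces cerevisiae. Integrate the enhancer upstream of an aureobasidin A resistance gene, express dCas9-MQ1(Q147L), compare growth with targeting and scrambled guides across at least eight colonies, and check reversal by methylation inhibitors. A negative result cannot clear a candidate, since yeast lacks plant regulators.

The evidence for host methylation is thin, and weak DRM2 could also explain her images. Step 6 distinguishes these explanations. Stability will still need confirming in poplar.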